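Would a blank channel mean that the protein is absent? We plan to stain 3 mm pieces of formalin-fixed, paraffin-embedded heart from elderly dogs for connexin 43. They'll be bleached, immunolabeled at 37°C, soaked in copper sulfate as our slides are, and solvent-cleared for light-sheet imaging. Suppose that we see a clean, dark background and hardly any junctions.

**Best answer:** Your last treatment before clearing is there to remove fluorescence, and it reaches the tissue after your label does. With any such step, darkness is ambiguous, because the signal may have gone along with the background.

Slides usually lose only a little to copper, but thick, cleared human blocks can lose their specific staining, probably through an effect on the attached dye. I'd suspect the same in dog heart, so you could report missing connexin in muscle that has plenty. Labs disagree about this effect, and you'll need to test it yourself.

Move the copper ahead of the antibodies. Once the bleach is washed out, give 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Wash in PBS for an hour twice, then overnight. Human blocks stay quenched through weeks of later processing.

Before interpreting any blank, split a heart known to express the protein into pretreated, post-treated and copper-free pieces, each with a no-primary control. Image them identically, and measure background and signal above background separately. Adopt pretreatment if pigment fades while the junctions hold.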